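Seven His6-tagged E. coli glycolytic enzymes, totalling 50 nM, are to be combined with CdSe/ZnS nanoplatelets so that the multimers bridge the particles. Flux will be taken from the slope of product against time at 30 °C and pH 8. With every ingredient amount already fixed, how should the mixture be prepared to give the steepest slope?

Each slope reflects how the clusters formed: pathway-order addition gives more flux than premixing, and reverse addition gives less. If duration alone mattered, the two equally long sequences would agree. They differ, so sequence matters, a conclusion that needs no assumption about enzyme positions. Fixing amounts and premixing therefore leaves flux unused. Carrying that gain over to your bench is the assumed step, since results differ between labs, so include matched premixed controls. Start with all the platelets in buffer, and gently add the enzymes first to last, 10 minutes apart.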